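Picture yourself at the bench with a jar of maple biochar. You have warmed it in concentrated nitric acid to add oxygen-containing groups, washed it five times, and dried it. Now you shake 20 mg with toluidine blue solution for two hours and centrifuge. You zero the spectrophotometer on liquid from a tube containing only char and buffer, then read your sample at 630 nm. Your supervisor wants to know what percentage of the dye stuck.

You cannot answer yet. Even well-washed char, oxidized this way, may release fragments that seem to bind dissolved dye and slide its peak about 35 nm toward red. That looks like removal at your wavelength, and zeroing only cancels the fragments' color.

It may not happen with every char or dye, so scan the whole band, subtract the blank, and compare with dye alone. Position and shape must agree within replicate scatter before you quote a percentage. If the peak has moved, report that, and say this assay cannot measure adsorption.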